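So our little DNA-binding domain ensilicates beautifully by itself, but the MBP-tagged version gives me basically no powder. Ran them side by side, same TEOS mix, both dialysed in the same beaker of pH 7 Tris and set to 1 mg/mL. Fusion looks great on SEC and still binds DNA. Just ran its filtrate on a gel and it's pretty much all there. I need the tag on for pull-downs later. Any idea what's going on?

It's very likely charge. Silica is negative at pH 7, and ensilication in Tris works best with a positively charged protein gathering it into particles. Your DNA-binding domain is probably quite basic, but MBP adds about 42 kDa with a pI near 5, which can easily make the fusion net negative. It then stays dissolved or in tiny particles and goes through the filter, just as your gel shows. Calculate the charge of both constructs at pH 7 for a quick check.

I'd keep the tag and dialyse into 50 mM glycine, pH 7.4, without Tris or additives, which can greatly improve capture of mildly acidic proteins. It may not suit every fusion, so try 1 mL first, alongside Tris with and without 20 mM CaCl2. Watch the pH, as glycine barely buffers there. Spin after an hour and run the supernatant and washed pellet on a gel, since silica can precipitate with little protein in it. Include a tube without TEOS to catch simple aggregation, then scale up whichever captures the most fusion.

If capture stays poor, set up 200 µL reactions with 0, 1, 5 and 10 mM spermine, adjusted to pH 7 and added just before the hydrolysed TEOS. If that's too weak, try polyallylamine at 0.05, 0.2 and 0.5 mg/mL, which precipitates silica more strongly but is harder to remove. Use the lowest dose that captures most of the fusion.

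If the fusion's pI is around 6.5 or higher, it's also worth trying Bis-Tris at pH 6 without additive, allowing longer for the slower condensation. Much lower than that, you're unlikely to get useful precipitation this way.

If you use spermine or polyallylamine, watch for carryover in the pull-downs, because both bind DNA. After release, dialyse into neutral buffer, bind the fusion to amylose resin and wash with 0.5 to 1 M NaCl before returning to binding buffer. Take MBP alone through the same process as your background control. If you release with acidic fluoride, which contains HF and needs handling accordingly, first check that the free fusion still binds amylose and DNA after that exposure.

Should these routes prove troublesome, swap MBP for a small His or Strep tag. That should preserve the domain's charge and still let you do pull-downs.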